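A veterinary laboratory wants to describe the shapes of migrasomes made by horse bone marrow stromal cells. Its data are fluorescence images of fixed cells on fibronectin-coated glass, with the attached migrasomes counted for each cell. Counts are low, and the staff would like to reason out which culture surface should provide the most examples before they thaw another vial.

Consider what a fixed image records. Migrasomes grow on fibres drawn out when membrane withdraws from anchored points. In human stromal cells, this happens both behind a crawling cell and at the retracting edges of a stationary one.

Let M be the number formed through migration, E the number formed through edge retraction alone, and L the number lost before fixation. The visible count is then N = M + E − L.

Choosing fibronectin for motility addresses only M. A more adhesive surface could reduce M and still increase N by raising E or lowering L. This probably explains why poly-L-lysine tends to outyield matrix proteins with human marrow cells, although a fixed count cannot separate the two effects.

It follows that coatings must be judged on N itself. Prepare poly-L-lysine and fibronectin glass, each at 5 µg/cm². Fix near 24 hours to limit losses, and count around the entire cell to include E. The human evidence is sparse and may not transfer to horses, so compare medians from over 50 cells per surface in each of three independent experiments.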